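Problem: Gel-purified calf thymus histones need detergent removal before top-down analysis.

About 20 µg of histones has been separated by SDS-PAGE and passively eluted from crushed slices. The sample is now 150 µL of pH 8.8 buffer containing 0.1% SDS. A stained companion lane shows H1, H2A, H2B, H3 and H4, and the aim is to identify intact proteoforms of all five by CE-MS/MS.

Remedy: Precipitate with trichloroacetic acid (TCA). The customary acetone precipitation can leave this sample rich in H4, without detectable H1, and with satellite peaks at +98 Da intervals that divide the signal and resemble proteoforms. The satellites probably arise because base condenses acetone into products that react with protein. Chilling or hurrying is not a dependable cure. Methanol/chloroform/water precipitation and gel filtration can also lose some histones badly.

1. Add 50 µL of 100% (w/v) TCA dropwise to the 150 µL sample, giving about 25%, and invert to mix.
2. Hold the tube on ice for 30 minutes.
3. Centrifuge at 10,000 × g for 10 minutes at 4 °C and carefully draw off the supernatant.
4. Wash twice with 500 µL of ice-cold acetone, centrifuging each time at 16,000 × g for 5 minutes at 4 °C. These brief washes should carry less risk because the pellet is now acidic.
5. Air-dry for 20 minutes at room temperature.
6. Dissolve in 100 µL of LC-MS water and dry in a vacuum concentrator.
7. Once all acetone is gone, dissolve in 50 mM ammonium acetate, pH 9, at a volume suited to the protein amount.

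Verification: Support for this procedure is limited and mostly qualitative, so process a five-histone standard too. Run its input, eluate and redissolved pellet in adjacent lanes to separate elution losses from cleanup losses. Allow for losing up to about half overall. Against the untreated standard's spectrum, confirm that H1 survives and no new +98 Da series appears. Watch H4, since TCA favors the larger H1, and correct for recovery before reporting ratios between families.

Limits: Measure recovery again for much smaller loads or more SDS. TCA denatures proteins, so it cannot be used for native complexes.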